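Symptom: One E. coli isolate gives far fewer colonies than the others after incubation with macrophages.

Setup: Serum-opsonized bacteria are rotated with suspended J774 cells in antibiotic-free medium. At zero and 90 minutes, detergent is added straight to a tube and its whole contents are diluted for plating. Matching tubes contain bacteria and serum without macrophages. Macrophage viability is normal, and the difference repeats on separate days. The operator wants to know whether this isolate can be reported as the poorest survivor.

Likely explanation: The isolate survives less well under these conditions.

A low count can mislead when infected cells sit in gentamicin and only their lysate is plated. Bacteria that leave alive then die in the drug and appear to have been cleared, even if bulk macrophage viability is normal. That design calls for an antibiotic-free window of about two hours, shortened if bacteria multiply within it, with supernatant and lysate plated separately.

These tubes contain no antibiotic, and nothing is discarded before lysis. A bacterium that leaves a macrophage alive is still counted. No separate release measurement is needed.

Action: Complete the usual analysis.

1. Choose plates with countable colonies, roughly 30 to 300. Divide the count by the volume plated, then multiply by the dilution factor and lysate volume to obtain colony-forming units per tube.
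2. Check that starting counts gave similar numbers of bacteria per macrophage for all isolates.
3. Confirm that each isolate tolerates the detergent by plating a bacterial suspension with and without it. Mix well, since a clump produces only one colony.
4. Divide each 90-minute count by its starting count, both with and without macrophages.
5. Divide the ratio with macrophages by the ratio without them. This expresses survival relative to the isolate's own behavior in serum and medium.
6. Calculate this value for each independent day, compare the logarithms, and rank the isolates with their uncertainty.

The macrophage-free control matters most. An isolate that declines equally in both sets of tubes may be sensitive to serum, and its loss cannot be credited to the cells.

If the deficit remains after that correction, report the isolate as having the lowest net survival in the presence of macrophages over 90 minutes. The value covers the whole tube, so it reflects both how readily bacteria are taken up and what happens to them afterward.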